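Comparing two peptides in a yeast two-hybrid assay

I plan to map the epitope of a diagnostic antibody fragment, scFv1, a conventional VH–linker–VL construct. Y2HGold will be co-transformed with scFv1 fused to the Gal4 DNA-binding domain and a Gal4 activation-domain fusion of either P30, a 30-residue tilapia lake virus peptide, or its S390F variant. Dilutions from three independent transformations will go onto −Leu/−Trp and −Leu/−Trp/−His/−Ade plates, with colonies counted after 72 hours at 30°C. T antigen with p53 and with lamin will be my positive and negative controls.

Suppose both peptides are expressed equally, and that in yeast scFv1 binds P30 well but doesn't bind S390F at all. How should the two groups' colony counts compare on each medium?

The two-hybrid method was developed with proteins that fold inside cells, and it relies on both partners working in the nucleus. A conventional scFv comes from a secreted protein and normally has a disulfide in each variable domain. These bonds form poorly in the reducing cell interior, so many scFvs fail as baits. Here, however, scFv1 is taken to bind P30 well in yeast, so enough of it must fold. Equal peptide expression likewise removes abundance as an explanation for any difference.

The method also requires a bait that does not activate transcription alone. If scFv1 did, both groups could grow regardless of binding. To erase the contrast, it would have to drive both HIS3 and ADE2, from different promoters, strongly enough to form colonies within 72 hours. Slight HIS3 leakiness would not suffice, and nothing given suggests that this scFv is a strong activator. Pairing the bait with empty activation-domain vector would check this directly, which the T antigen controls cannot do.

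The two groups should therefore give similar counts on −Leu/−Trp, which selects only for the two plasmids. On −Leu/−Trp/−His/−Ade, P30 should give many colonies, though possibly fewer than on its matching −Leu/−Trp plates, while S390F should give none or almost none, like the lamin control. The dilution-corrected ratio of selective to −Leu/−Trp counts should be substantial for P30 and near zero for S390F.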